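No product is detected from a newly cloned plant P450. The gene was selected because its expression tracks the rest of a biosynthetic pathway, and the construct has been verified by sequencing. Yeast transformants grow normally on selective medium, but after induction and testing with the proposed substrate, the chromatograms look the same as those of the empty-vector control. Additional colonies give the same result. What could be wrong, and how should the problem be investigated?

The most likely problem is too little active enzyme, through poor expression or poor coupling to a reductase. Next come an assay format that misses the activity, the wrong substrate, and a product that the analysis misses. Normal growth only shows that the selection marker works, so more colonies won't help.

Start by running a known plant P450, such as cinnamate 4-hydroxylase, through the same procedure. This checks the system, though only a positive control on your own substrate can validate a negative. If that enzyme fails too, check the host and induction. Use a strain with a plant reductase, such as WAT11, and remove glucose before inducing a GAL promoter with 2% galactose for 16 to 24 hours.

Then examine microsomes by Western blot of a C-terminally tagged version, or by reduced CO difference spectrum. A 450 nm peak indicates folded enzyme and a 420 nm peak alone suggests misfolding, although low levels can be active without any visible peak. If expression is poor, try induction at 20 °C, codon optimization or the membrane anchor from a well-expressed P450. Compare the sequence with homologs too, because a verified clone can still match a truncated gene model.

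To bypass uptake, incubate about 1 mg/mL microsomal protein with 100 µM substrate and 1 mM NADPH at pH 7.5 and 28 °C for an hour, alongside empty-vector and no-NADPH controls. Activity here but not in cultures points to a transport problem. Microsomes can also miss activity despite confirmed expression, possibly because the incubation is short. Follow a negative by feeding induced cultures for 24 hours alongside empty vector, if you haven't already.

If the enzyme is present but neither format gives product, reconsider the substrate. Coexpression suggests a pathway but not a position in it, so test earlier and later intermediates, or a plant extract. Analyze both cells and medium by untargeted LC-MS, or GC-MS for volatile compounds, since the product may be rearranged or conjugated rather than simply 16 Da heavier.

The best fallback is transient expression in Nicotiana benthamiana with the upstream genes, with and without the candidate. This supplies plant membranes, reductase and intermediates together. Silencing the gene in the native plant can then test whether it belongs to the pathway at all.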